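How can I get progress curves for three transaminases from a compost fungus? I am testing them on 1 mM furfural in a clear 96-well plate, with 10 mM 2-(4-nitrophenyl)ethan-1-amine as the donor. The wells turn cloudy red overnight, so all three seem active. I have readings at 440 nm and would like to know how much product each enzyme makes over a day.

Most people would peel off the seal, resuspend the solid, read and reseal. However, that opaque suspension is only semi-quantitative, and any color on the discarded seal is lost.

Start again under optically clear adhesive PCR film. Take a baseline, then shake the plate upside down with the liquid touching the adhesive. The precipitate collects there as a transparent layer. At each time point, turn the plate upright, read at 440 nm through the attached film, and invert it again. Keep that film throughout. Calibrate against identically handled 0.1–1.0 mM pyruvate reacted to completion.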